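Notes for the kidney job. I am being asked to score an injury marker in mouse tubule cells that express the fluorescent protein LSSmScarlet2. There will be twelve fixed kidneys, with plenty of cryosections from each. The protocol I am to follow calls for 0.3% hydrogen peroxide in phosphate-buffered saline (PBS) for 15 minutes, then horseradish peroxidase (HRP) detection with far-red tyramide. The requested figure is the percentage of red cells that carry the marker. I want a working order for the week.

These percentages come from two signals with different histories. The marker signal is created at the end, when HRP deposits the tyramide dye. The red signal is present from the start and has to survive every bath, including the peroxide that suppresses the kidney's own peroxidase.

That bath worries me. Purified LSSmScarlet2 in PBS loses its fluorescence altogether under those conditions, even though 0.3% is the gentle version and the protein tolerates acid better than LSSmScarlet. I can't assume either survival or loss in a fixed section. If dim cells vanish, my percentage will describe only the brightest ones, and the finished slides won't tell me who is missing.

On Monday I will therefore photograph marked fields on two spare sections. One then gets the peroxide while its partner sits in PBS for 15 minutes. After washing, I will return to those cells at the original illumination, exposure and gain. I will count them and calculate:

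Retention = (intensity after − background after) / (intensity before − background before).

The PBS section shows what handling and repeat imaging cost by themselves. With matching retention and cell survival in the images, I keep the block and take one section through the entire protocol to confirm.

With a greater loss in peroxide, Tuesday goes to trying a far-red secondary antibody and no block. If the marker is too weak without amplification, I will try unblocked tyramide next. That pilot needs a section given tyramide without HRP conjugate, to show endogenous background. It also needs a retention measurement across the tyramide step, whose buffer usually contains about 0.0015–0.003% peroxide.

Should the block prove essential, I could try an anti-reporter antibody, after verifying it on peroxide-treated tissue. My preference in that case is simpler, though: I will record every red field before blocking and align the stained images to that record.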